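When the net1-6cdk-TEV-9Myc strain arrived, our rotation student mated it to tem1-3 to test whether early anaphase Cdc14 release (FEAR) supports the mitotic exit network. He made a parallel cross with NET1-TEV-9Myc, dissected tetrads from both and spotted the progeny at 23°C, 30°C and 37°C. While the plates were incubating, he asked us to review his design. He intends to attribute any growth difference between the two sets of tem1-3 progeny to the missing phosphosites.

The parallel cross is sensible, but it cannot support that attribution. A difference could arise from the substitutions alone or from their combination with the tag, and the tagged wild type cannot distinguish these. The direction itself is at stake: his allele reportedly worsens cdc15-2 and dbf2-2, whereas untagged net1-6cdk suppresses both, as well as tem1-3.

We recommended treating the received strain as a DNA donor. He should amplify the mutant region without TEV-9Myc and use it to replace a counterselectable cassette at NET1 in our wild-type diploid. Full-gene sequencing must show all six changes and the native stop, and haploids should retain nucleolar Cdc14 as spindles start elongating. He can then cross again, germinate at 23°C, genotype, and spot tenfold dilutions of several double mutants beside their single-mutant siblings, closely bracketing the tem1-3 growth limit.

He should keep his current strains for a four-way comparison, since the tag effect rests partly on unpublished work. Suppression by the rebuilt allele would still not prove that FEAR inhibits the network.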